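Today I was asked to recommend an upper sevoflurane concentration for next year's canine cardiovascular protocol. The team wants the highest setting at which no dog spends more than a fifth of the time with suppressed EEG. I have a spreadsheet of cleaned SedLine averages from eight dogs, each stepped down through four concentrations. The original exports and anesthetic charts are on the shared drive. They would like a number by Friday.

My ceiling will depend on what "cleaned" means. SedLine sometimes calls heavily suppressed EEG artifact even when a dog is motionless. If someone filtered on that column, the spreadsheet could be missing exactly the time I need to count, and I could recommend too much anesthetic.

I cannot fix that with a correction factor. Artifact at peak suppression seems to run above awake levels with sevoflurane and below them with isoflurane or propofol, but the evidence is sparse and the reason unknown. Nor can I approve a setting because it has few flags, since heavy suppression can go largely unmarked.

Here is my order of work.

1. I will return to the originals and line up raw EEG, suppression ratio, muscle activity and artifact, marking what was deleted at each concentration.

2. I will plot artifact against suppression and muscle activity for each dog, then read the deleted stretches. This is the step most likely to change my answer. Nearly flat EEG with quiet muscles and acceptable impedance goes back in. Stretches spoiled by movement or a bad electrode stay out.

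3. Across all readable EEG, flagged or otherwise, I will calculate 100 × suppressed time / total time for each dog and setting, and compare it with the monitor's figure.

4. I will see whether the flags subsided as continuous activity returned with the electrodes left alone. That would support my interpretation.

5. I will choose the highest tested setting at which every dog is at or below 20%. A group mean could hide one deeply suppressed animal.

6. I will show the ceiling with and without the original exclusions, together with the time lost per setting.

I also need to review blood pressure. Because the doses descended, depth is entangled with elapsed time and possibly hypotension. I will call Friday's number provisional until a pilot under the new protocol confirms it.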